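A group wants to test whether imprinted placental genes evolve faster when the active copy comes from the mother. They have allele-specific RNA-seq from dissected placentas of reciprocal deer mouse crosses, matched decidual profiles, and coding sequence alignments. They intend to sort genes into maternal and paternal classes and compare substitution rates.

The comparison depends on what enters the maternal class. Suppose maternal cells supply a fraction f of a biallelic gene's transcripts. Its maternal read share is f + (1 − f)/2 = (1 + f)/2. One strain's share thus switches from (1 + f)/2 to (1 − f)/2 between crosses, giving a bias of f.

Now f = c × k, where c is overall contamination and k is expression in the adhering cells relative to the sample. The usual correction subtracts c × r, where r is expression in bulk decidua relative to the sample. The remainder is c × (k − r).

For most genes, k is close to r, so the correction looks successful. But adhering cells come from the thin invasion interface, whose specialized transcripts are diluted in decidua. If c = 0.08, k = 10 and r = 1, a bias of 0.72 survives without any imprinting.

Therefore, localize new maternal candidates in situ, and admit them only after confirming bias in cultured or genotype-verified trophoblast. Otherwise, the comparison may measure the evolution of uterine genes.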